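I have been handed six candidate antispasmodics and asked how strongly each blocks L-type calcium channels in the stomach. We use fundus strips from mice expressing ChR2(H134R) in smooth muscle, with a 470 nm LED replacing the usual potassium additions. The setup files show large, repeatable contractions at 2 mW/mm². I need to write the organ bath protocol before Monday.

The choice that matters most is brightness. Weak light depolarizes the muscle and lets its own channels supply calcium. Strong light apparently lets enough calcium through ChR2 itself to contract arteries almost fully with their L-type channels blocked. If fundus does likewise, our present setting would make a good blocker look feeble. ChR2 also passes protons, and long, bright exposures can alkalinize cells. Strips without ChR2 would expose neither problem.

The calcium route is inferred from pharmacology, and arterial thresholds may not transfer, so I will find our own limit.

1. I will measure irradiance where the strip hangs, using neutral density filters if needed for steady output at 0.01 mW/mm².
2. I will record plateau tension from 0.01 to about 7 mW/mm², crowding the points below 0.2. Each exposure gets about seven continuous minutes, since force can develop slowly.
3. I will repeat the series in 1 µM nifedipine, checking that this nearly eliminates the KCl response.
4. I will fit both series to T = Tmax/[1 + (EL50/I)^s], with I the intensity, EL50 the half-maximal intensity and s the slope.
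5. I will calculate 1 − T(nifedipine)/T(control) across intensities. The brightest light still giving about 95% block is my ceiling.
6. I will work beneath it, even if that sacrifices most of the force. Anything above 0.1 mW/mm² also requires showing that intracellular pH stays steady.
7. I will test the candidates on fresh strips alongside nifedipine, dimming further if that control leaves substantial contraction.

I also need to check that the candidates tolerate blue light. Inhibitors of TMEM16A, TRPM channels or IP3 receptors can weaken dim-light contractions too, so any active compound goes on to calcium current recordings. A new tissue, mouse line or bath will need its own pair of curves.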